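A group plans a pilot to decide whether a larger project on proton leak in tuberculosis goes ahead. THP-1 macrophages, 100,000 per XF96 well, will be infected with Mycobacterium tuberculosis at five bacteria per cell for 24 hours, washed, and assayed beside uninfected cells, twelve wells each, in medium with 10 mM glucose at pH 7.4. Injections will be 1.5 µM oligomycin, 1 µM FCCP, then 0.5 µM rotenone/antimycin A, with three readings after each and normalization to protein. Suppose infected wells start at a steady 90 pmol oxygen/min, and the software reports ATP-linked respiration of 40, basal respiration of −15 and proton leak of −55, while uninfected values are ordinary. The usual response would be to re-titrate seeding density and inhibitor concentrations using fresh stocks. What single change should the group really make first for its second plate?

I first need the trace behind these numbers. Basal respiration is the starting rate minus the rate after rotenone/antimycin, so −15 puts that final rate at 105. Oligomycin lowered 90 by 40, to 50, and 50 minus 105 gives the reported leak. The wells therefore consume 55 pmol/min more with the respiratory chain supposedly blocked than with only ATP synthase blocked.

Would re-titration fix that? A steady 90 is comfortably measurable, oligomycin clearly acts, and the same stocks behave in uninfected wells. Incomplete inhibition confined to infected cells is possible, but is a weak explanation with two inhibitors acting at separate sites. Cell loss or protein normalization could rescale the values but cannot reverse their sign. Even a constant oxygen demand from bacteria or host oxidases would cancel in the subtraction. The background could have been no more than 50 during oligomycin, so it appears to have risen afterwards.

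What arrives afterwards is FCCP, and it reaches any bacilli that remain in or on the macrophages after washing. As a protonophore, it can collapse their proton gradient too and accelerate their respiration. They then meet rotenone and antimycin, to which they are largely insensitive, having an alternative NADH dehydrogenase and a branched respiratory chain. The mitochondria would stop while the stimulated bacteria carried on, and the software would subtract that inflated rate from the earlier readings. I cannot be sure that the retained bacteria are numerous enough, and stressed, infected macrophages might instead increase their own oxidase activity. Either way, a background measured after uncoupling risks being wrong for the period before it, and fresh stocks would reproduce the problem.

Proton leak requires only the oligomycin rate and a valid background, so FCCP contributes nothing to the quantity this pilot is meant to judge. I am confident that the negative leak is a subtraction artefact, and moderately confident that FCCP provokes it, since the final inhibitors could also contribute.

For the second plate, I would omit FCCP and inject rotenone/antimycin directly after the oligomycin readings in both groups, keeping everything else the same. I would interpret leak only once the raw final rate falls below the oligomycin plateau.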